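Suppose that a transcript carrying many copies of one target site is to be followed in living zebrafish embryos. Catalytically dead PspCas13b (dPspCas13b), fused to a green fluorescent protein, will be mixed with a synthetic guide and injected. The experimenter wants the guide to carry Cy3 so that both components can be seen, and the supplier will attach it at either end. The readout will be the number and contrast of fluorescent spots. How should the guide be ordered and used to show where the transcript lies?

The spots in such an image depend on the guide as much as on the transcript, and the guide's two ends are not interchangeable. A PspCas13b guide has its spacer at the 5′ end and its direct repeat at the 3′ end. Cy3 on the repeat end can abolish labeling by a guide that works either unmodified or with Cy3 on the spacer end, perhaps by altering the structure that the protein recognizes. Choosing an end for convenience therefore risks discarding a good spacer.

First, and most importantly, specify Cy3 at the 5′ end and leave the repeat native. You may add 2′-O-methyl 3′-phosphorothioate (MS) at that same end, or use MS alone when no dye is needed. Each of these synthetic designs gives better signal-to-noise than an unmodified guide transcribed in vitro.

Second, order several spacers in this format, because they differ in efficiency.

Third, combine 5.6 µM protein with 8.4 µM guide and inject about 1 nL at the one-cell stage. This delivers about 0.9 ng of protein.

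Fourth, rank the guides by signal-to-noise in the protein's fluorescence channel. Cy3 guides form nonspecific spots in the cytoplasm, so counting Cy3 spots alone can mislead. Confirm the identity of the protein spots by single-molecule FISH.

When changing ortholog, locate the spacer afresh. RfxCas13d guides have the opposite orientation, so dRfxCas13d calls for MS at the 3′ end, and it needs more protein, about 7 ng per embryo. Other dyes and organisms may behave differently and deserve a pilot with one spacer at equal doses. Make a spacer-modified guide with a native repeat the first candidate, and run it beside your usual design and an unmodified guide.

For the experiment described here, order every candidate with 5′ Cy3 and keep the spacer that gives the clearest confirmed spots.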